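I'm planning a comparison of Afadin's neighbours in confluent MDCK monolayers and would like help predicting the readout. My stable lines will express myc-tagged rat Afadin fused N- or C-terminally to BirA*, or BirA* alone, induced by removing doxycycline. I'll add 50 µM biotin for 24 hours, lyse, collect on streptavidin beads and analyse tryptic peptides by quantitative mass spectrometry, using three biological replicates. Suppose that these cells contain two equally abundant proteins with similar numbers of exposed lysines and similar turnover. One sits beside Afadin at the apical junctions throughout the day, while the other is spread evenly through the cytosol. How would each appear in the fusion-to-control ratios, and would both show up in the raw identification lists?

I first wonder whether the ligase could pull Afadin off the junctions. To erase the contrast, it would have to displace nearly all of the fusion, because even a modest fraction concentrated in that thin belt gives neighbours a high local exposure. Afadin binds through several domains and generally tolerates terminal tags, so failure of both orientations seems unlikely. Myc staining against ZO-1 would confirm this. Strong induction is more likely to add a cytosolic pool, reducing the contrast without reversing it.

Next I consider the biotin. Over 24 hours, it allows labelling of anything that passes within roughly 10 nm of the ligase. The junctional protein is exposed continuously, but cytosolic molecules keep diffusing past, and their brief encounters accumulate. Free BirA* labels them too, often more heavily because it tends to express better.

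Then there are lysis and capture. A mild buffer could leave junctional material in the pellet, so I would use SDS-containing lysis and remove free biotin by washing the cells first. The beads will also retain endogenous biotinylated carboxylases and some sticky proteins, but these occur in both arms.

I expect the junctional protein to be clearly enriched with both fusions, plausibly severalfold or more, although the two ends may differ. The cytosolic protein should sit near a ratio of one, or below it if free BirA* is more active or abundant. Provided that they are reasonably abundant, both should appear in the raw fusion lists, and probably in the control list too, where the junctional protein may fall below detection. The ratio is what identifies the neighbour.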